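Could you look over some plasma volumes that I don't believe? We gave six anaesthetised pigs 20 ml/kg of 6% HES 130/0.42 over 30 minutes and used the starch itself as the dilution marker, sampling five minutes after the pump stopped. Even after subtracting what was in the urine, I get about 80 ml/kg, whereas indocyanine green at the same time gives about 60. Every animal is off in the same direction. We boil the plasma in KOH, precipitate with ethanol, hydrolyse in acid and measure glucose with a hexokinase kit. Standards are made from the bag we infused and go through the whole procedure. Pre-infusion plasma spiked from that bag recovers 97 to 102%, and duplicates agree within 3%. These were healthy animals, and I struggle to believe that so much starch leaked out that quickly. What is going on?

My best bet is that your assay reads low. Hexokinase detects only unsubstituted glucose, and circulating HES becomes more substituted than your bag standards, probably because lightly substituted starch is cleared first. Most of that shift happens during infusion. Fresh spikes haven't undergone it, so they recover perfectly.

Reassay plasma, urine and standard hydrolysates with o-toluidine, which also detects substituted glucose. Spikes should agree between assays, while post-infusion plasma should read roughly 15 to 30% higher, giving about 60 to 70 ml/kg. The size varies, so don't apply a fixed correction.

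Some real loss is also likely, because the smallest molecules have had up to 35 minutes to escape. Fragments cut by amylase can also precipitate poorly, so if a gap remains, repeat without KOH or ethanol, subtracting free glucose and the remaining pre-infusion background. If it persists, the starch has probably entered tissues or uncollected urine, so rinse the bladder next time. Either way, report the indocyanine green volumes.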